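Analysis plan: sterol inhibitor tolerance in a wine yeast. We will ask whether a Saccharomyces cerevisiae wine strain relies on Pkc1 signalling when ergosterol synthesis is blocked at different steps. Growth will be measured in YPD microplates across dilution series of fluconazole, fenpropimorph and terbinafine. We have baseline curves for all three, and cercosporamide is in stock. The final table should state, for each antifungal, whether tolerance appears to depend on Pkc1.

Inhibitors will be assigned and validated separately for each antifungal. The terbinafine arm will use staurosporine. The other two arms will use staurosporine and cercosporamide in parallel, with agreement counted as stronger evidence.

Using the more selective cercosporamide throughout could wrongly make terbinafine look like an exception. In Candida albicans, it enhances fluconazole and fenpropimorph but can miss Pkc1's role with terbinafine, although all three drugs act on one pathway. It reportedly even protects hypersensitive mutants from terbinafine. That evidence is narrow and the mechanism is unproven, so we will establish dose and compatibility in our own yeast.

1. We will titrate each inhibitor alone and select the highest dose preserving about 90% of growth. Staurosporine will span about 5 to 1,000 ng/mL in twofold steps.
2. We will run each antifungal series with and without that dose, including antifungal concentrations that alone reduce growth by less than half. OD600 will be read after 48 hours at 30°C.
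3. We will subtract blanks and divide each reading by the antifungal-free control with the same inhibitor treatment. The endpoint is the change in MIC80, the lowest concentration reducing growth by 80%.
4. Before accepting a negative, we will confirm that the inhibitor enhances a known partner, such as micafungin. This establishes activity only.
5. We will assess compatibility for every pair. Better growth with the inhibitor at inhibitory antifungal concentrations will count as antagonism. If a hypersensitive strain is available, we will also test for rescue. Either finding will make a negative uninformative and prompt a change of inhibitor.

A lower MIC80 will be reported as supporting Pkc1 involvement. Because staurosporine inhibits many kinases, firm attribution will await genetic confirmation. A negative that passes these checks may be real and will be reported as no dependence detected under these conditions.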